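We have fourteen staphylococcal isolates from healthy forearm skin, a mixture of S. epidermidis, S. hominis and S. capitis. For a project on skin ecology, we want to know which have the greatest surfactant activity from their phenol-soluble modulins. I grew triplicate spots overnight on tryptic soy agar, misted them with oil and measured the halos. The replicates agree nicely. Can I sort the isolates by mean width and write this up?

Sorting by halo is customary, but it rewards mobility as well as activity. Your species make different modulins, and poorly soluble ones appear to stay near the colony, so a modest halo can belong to the isolate with the strongest extract. Tight replicates cannot remove that bias. The solubility explanation is unconfirmed and the frequency of misranking is unknown, so check all fourteen with an assay that needs no travel across agar.

Grow three independent cultures of each on paired plates, and spray only one set. Scrape each unsprayed colony into 500 µL of sterile water and vortex for 10 seconds, matching optical densities if colony sizes differ. Put 20 µL on flat Parafilm, photograph it after one minute and measure its diameter. Run water and 1% SDS alongside. A reasonable score is (sample − water) / (SDS − water).

Rank the isolates by each assay separately. Drops describe activity recoverable from the colony, and halos describe reach. Retest disagreements and report both values without averaging. Call an isolate inactive only if both tests are negative.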